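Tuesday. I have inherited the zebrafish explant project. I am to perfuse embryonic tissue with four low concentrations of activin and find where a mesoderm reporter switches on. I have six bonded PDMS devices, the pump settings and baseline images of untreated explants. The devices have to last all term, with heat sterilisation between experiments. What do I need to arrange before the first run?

My threshold means little if activin stays on the walls. I'll block the feed channels with the MPC copolymer Lipidure-CM5206. I'd instinctively use ethanol alone, but that may protect no better than doing nothing. I need 0.5 wt% in ethanol/chloroform, 1:9 by volume. Swelling probably embeds the chains, which would explain why this blocking outlasts heating and ethanol washes.

I'll settle the exposure on a spare, fill and empty in the hood, then dry until size recovers and weight stabilises. Albumin evidence cannot guarantee activin delivery, so I'll assay the effluent.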